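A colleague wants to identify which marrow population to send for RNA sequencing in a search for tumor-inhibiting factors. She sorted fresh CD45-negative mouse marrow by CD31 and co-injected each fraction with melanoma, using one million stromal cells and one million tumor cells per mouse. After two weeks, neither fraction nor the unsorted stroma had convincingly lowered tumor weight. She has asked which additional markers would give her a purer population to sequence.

Choosing a population requires an assay that can reveal its activity, and hers may contain too much stroma. Inhibition that is obvious at a stroma-to-tumor ratio of 0.1 can dwindle at 1 and vanish at 2. More sorting would leave that problem untested.

She should return to unsorted, CD45-depleted cells and reduce them to 10⁵, keeping 10⁶ melanoma cells. Because findings differ among laboratories, she should verify the dose response herself with ratios of 0, 0.1, 1, and 2, using about twelve mice each and the same endpoint.

Once a suppressive dose holds up in an independent repeat, she can compare fractions at that dose. CD31-negative cells, particularly those also lacking CD105, are the leading candidates, and CD31-positive cells are a likely inactive comparator. Sequencing should follow only when her own tumor weights distinguish active from inactive fractions. For now, her data show no convincing effect at equal numbers, which is too little to exclude either population.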